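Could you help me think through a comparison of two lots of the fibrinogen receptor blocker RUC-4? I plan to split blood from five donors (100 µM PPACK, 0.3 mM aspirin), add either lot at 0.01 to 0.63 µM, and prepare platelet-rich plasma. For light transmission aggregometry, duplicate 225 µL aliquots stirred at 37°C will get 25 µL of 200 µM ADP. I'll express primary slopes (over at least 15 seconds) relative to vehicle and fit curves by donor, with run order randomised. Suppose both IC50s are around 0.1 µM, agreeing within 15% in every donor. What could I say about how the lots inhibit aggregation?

Light transmission rises as fibrinogen bridges platelets into aggregates, here after a final 20 µM ADP. An inactive lot would give slopes like vehicle. Aspirin and PPACK could not mimic a dose response, since they are equally present in the controls and leave primary aggregation to this ADP concentration largely intact. PPACK also preserves physiological calcium, avoiding the increase in apparent potency that citrate can cause with this drug class.

The initial slope could give a different IC50 from maximal or final aggregation, because partly inhibited platelets may aggregate slowly yet extensively, or later disaggregate. To undermine the comparison, however, that difference would have to depend on the lot. Both contain the same molecule, tested in the same donors' blood, and the slope directly reflects the step it blocks. Changing the metric should therefore shift both IC50s together.

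The lots can be said to inhibit ADP-induced aggregation with closely similar potency, each halving its initial rate at about 0.1 µM added to whole blood, with agreement within 15% in all five donors. That supports treating them as functionally comparable in this assay. The IC50 should be quoted with its conditions: primary slope, 20 µM ADP, PPACK and aspirin.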